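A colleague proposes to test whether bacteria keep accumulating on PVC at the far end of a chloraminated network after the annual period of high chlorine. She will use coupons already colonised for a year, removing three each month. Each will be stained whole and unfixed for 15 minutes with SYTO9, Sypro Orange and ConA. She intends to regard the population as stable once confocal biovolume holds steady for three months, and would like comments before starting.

The main change I recommend is to reserve part of every coupon for cell measurements. With these stains, large clusters can look hollow and biovolume can hold steady despite increasing cells. The evidence comes from a single chloraminated supply, mostly at high biomass, but her mature coupons are similar enough to plan for it.

She should split each coupon before staining. One piece is sonicated for 3 minutes in 50 mL of filtered, dechlorinated tap water, then scraped and rinsed with 10 mL. The scraper is sonicated for 1 minute in another 5 mL. From the combined liquids she should measure intracellular ATP and count total and intact cells by flow cytometry, expressing each per area. Cell breakage, undispersed clumps and extracellular DNA are possible biases.

The other piece is imaged, with vertical sections through the largest clusters. Bottom slices that glow on a sterile coupon stained the same way are excluded. If clusters are solid to the base, ordinary voxel counting measures stained volume.

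The reason for the shortfall is unsettled. Dark centres might reflect limited dye entry, attenuated light or actual voids. A volume plateau might also be real, since the signal is mostly matrix, which could rebound more slowly than cells after chlorine.

If she sees hollow clusters, she should image them on two stained pieces, then restain one with more concentrated dye for over 20 minutes while the other sits in buffer. After thorough rinsing, she should reimage the same clusters at fixed, unsaturated settings and compare core-to-rim brightness in each channel at equal depth. If only restained cores brighten, staining was incomplete, though matrix could be lagging too. Stronger staining is then worth trying first, with confirmation that cores fill. If they stay dark, the cause remains open and she should report volume with and without interiors.

Neither outcome changes how growth is judged. I would approve the plan with stability defined by counts and ATP.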